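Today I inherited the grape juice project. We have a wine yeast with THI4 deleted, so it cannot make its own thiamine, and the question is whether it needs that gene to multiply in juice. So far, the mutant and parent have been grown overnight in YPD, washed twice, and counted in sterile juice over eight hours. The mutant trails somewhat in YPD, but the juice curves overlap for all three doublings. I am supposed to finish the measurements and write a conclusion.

Three doublings could have been paid for by the YPD. Yeast accumulates thiamine, washing won't remove it, and the active cofactor is reused. A store Q lasts about log2(Q/Qmin) doublings, with Qmin being the minimum needed in juice, so eight times that minimum would explain everything. The lag in YPD doesn't reassure me, because demand there may differ. What matters most is starting with cells that have little to spare.

First, I'll check that the mutant needs thiamine in defined medium. If it does, leaving the vitamin out altogether won't give me a usable culture.

Second, I'll run a thiamine dilution series and pick a level that caps yield while the cells remain viable on plates.

Third, I'll grow mutant and parent at that level and with plenty of thiamine in the same medium. Otherwise, I could confuse depletion with the effect of leaving YPD.

Fourth, I'll put all four cultures into juice with and without added thiamine. The rescue dose needs its own titration, as it could be much higher.

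Fifth, I'll calculate doublings as log2(final count/initial count), using viable counts taken after transfer as my baseline. Any loss on entering the juice gets recorded separately.

Sixth, I'll start dilute and sample over many more generations, watching for a late plateau.

If only the depleted mutant fails and thiamine rescues it, stored vitamin probably concealed a need for synthesis. If rescue fails, I'll consider starvation damage, poor uptake, or another role for a pathway intermediate, testing the last with mutants blocked early and late. If the depleted mutant keeps up throughout, THI4 is dispensable for growth here, and I can ask what the juice supplies.

This reasoning extends from limited bacterial evidence, so my controls have to show whether it holds for yeast. For now, I can write only that no defect appeared within eight hours after YPD preculture.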